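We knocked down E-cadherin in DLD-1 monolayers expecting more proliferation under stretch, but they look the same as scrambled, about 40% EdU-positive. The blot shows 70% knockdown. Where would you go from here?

I'd first check whether there is any brake to release. At 40% EdU, your scrambled cells are cycling much like a growing culture, and unless stretch lowers that relative to static, knockdown has little to reverse.

1. The baseline may be too high. DLD-1 carries APC, KRAS and PIK3CA mutations, which can override contact signals. Try two to three days past confluence, 0.5 to 2% serum overnight and a one hour, 10 µM EdU pulse after 16 to 24 hours of stretch.
2. The remaining E-cadherin may be enough. Thirty percent can sustain junctions, so stain at the assay endpoint. If it persists at contacts, use a blocking antibody such as SHE78-7 or a CRISPR knockout.
3. P-cadherin may compensate. If junctions retain alpha-catenin where E-cadherin is gone, deplete both cadherins. Check alpha-catenin in your controls too, because DLD-1 stocks can contain variants lacking it.

Start with scrambled cells alone, sparse versus dense in full versus low serum, and stain your knockdown junctions alongside. Once you find a condition with clearly lower EdU, run scrambled and knockdown there, both static and stretched. Be open to the opposite result, since in quiescent MDCK sheets stretch drives cell cycle entry through E-cadherin.

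If stretch still does nothing, it may be activating growth-promoting FAK and masking a junctional brake. That may not hold in DLD-1, so check whether stretch raises FAK pTyr925. If so, repeat all four groups with FAK inhibited from two hours before stretch until fixation.

If none of this lowers EdU, I'd move to a contact-inhibited line such as MCF10A or HaCaT before investing in a knockout.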